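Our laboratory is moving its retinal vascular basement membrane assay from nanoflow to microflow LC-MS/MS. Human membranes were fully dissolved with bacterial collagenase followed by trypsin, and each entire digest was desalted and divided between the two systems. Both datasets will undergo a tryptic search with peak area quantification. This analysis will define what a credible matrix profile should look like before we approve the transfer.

Acceptance will require prominent collagen IV on both systems. Although its collagenase-cut helices largely escape the search, the remaining peptides ordinarily give several times the nidogen 1 signal. Excusing a faint result could therefore conceal a fault.

We will divide combined collagen IV area by matrix-only area, anticipating about one eighth to one fifth, with α1 approximately double α2. These guides are provisional, so repeat runs will establish our limits. Any shortfall will prompt inspection of sample dissolution and of peptides from collagen IV's noncollagenous NC1 domains.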